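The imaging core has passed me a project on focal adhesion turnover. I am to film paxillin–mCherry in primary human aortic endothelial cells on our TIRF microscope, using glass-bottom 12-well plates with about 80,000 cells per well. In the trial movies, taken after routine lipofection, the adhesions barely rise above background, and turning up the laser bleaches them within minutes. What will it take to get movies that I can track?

Before touching the optics, I should get the cells to make more protein. They probably sense the plasmid through cGAS–STING and suppress it via TBK1/IKKε, so loading more DNA is unreliable. MRT67307 inhibits both kinases and can raise total expression around four- to fivefold.

At 2.5 µg per million cells, each well needs just 200 ng DNA. I'll mix that with 0.4 µL P3000 in 100 µL Opti-MEM, add 1.5 µL Lipofectamine 3000 in another 100 µL, and allow 10 minutes.

On Monday morning, the cells get 5 µM MRT67307 in complete medium and then the complexes straight away. Four hours later, I'll rinse, because the drug won't protect against prolonged contact with complexes. **The replacement medium must also contain 5 µM MRT67307**, or I lose the benefit. On Tuesday morning I'll wash the drug away, and on Wednesday I'll film. Expression lasts through that gap.

The expected gain rests largely on blots, which cannot tell me how many cells will glow. I'll count them alongside an untreated transfection and check that the adhesions look normal and respond to a familiar stimulus.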